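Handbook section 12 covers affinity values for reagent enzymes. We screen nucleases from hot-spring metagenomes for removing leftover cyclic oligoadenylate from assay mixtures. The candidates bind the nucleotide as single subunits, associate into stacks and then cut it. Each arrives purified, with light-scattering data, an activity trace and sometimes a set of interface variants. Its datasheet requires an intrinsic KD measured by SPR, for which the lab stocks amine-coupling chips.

Measure these enzymes at decreasing surface densities. Loading heavily for a strong signal lets adjacent subunits form working nuclease, whose products leave as though substrate were dissociating. When products leave quickly, KD,app ≈ (koff + f × kcat)/kon, with f the share of bound ligand in active stacks. A small koff is easily swamped, so binding can appear tens of times weaker. Do not count on stacking to compensate.

1. Order a cleavage-resistant ligand to separate binding from catalysis. Full 2′-fluoro substitution suits enzymes that use the ribose 2′-OH as nucleophile. Incubate it with the candidate and confirm stability by HPLC.
2. Make about six surfaces from a twofold protein series spanning 1 µM to 30 nM, because spacing subunits apart suppresses assembly. Calculate Rmax = immobilised RU × ligand mass/protein mass to ensure each remains readable.
3. Inject natural and resistant ligands on every surface so each density has a control. For nanomolar affinities, begin with single-cycle threefold steps from 0.1 to 200 nM, allowing 120 s contact and 600 s dissociation.
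4. Graph the 1:1 KD against immobilised RU. A natural-ligand KD that drops with density beside a flat control points to turnover. A drifting control calls for checks on avidity or mass transport.
5. Enter the natural ligand's low-density plateau on the datasheet after checking agreement with the control. If signal fails first, enter an upper bound and label the analogue's KD a surrogate, since modification can change affinity.
6. Confirm by tethering through one biotin on the stacking face opposite the pocket, which should block assembly independently of spacing.
7. Rank variants with the resistant ligand, since apparently monomeric ones may still assemble briefly and cut.

This guidance rests on one protein, with surface cleavage inferred, so run the controls for every candidate. Dilution cannot prevent cutting by active monomers or permanent dimers.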